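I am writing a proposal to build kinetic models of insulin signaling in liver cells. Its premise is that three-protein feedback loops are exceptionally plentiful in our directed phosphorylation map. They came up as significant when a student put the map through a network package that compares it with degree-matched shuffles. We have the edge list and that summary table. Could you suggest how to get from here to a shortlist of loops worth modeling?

Repeat the enrichment test under at least four separate seeds before shortlisting anything. Shuffles made by successive edge swaps can be so interdependent that your premise might vanish on rerunning. Check that the distributions, spreads and conclusions match. Otherwise, increase swapping ahead of and between samples, and drop the enrichment claim if disagreement remains.

Make those runs test loop numbers. Packages often test the loops' share of connected triplets instead, which can point the opposite way. If the excess replicates, prioritize loops with well-supported edges. If not, justify your models on biological grounds.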